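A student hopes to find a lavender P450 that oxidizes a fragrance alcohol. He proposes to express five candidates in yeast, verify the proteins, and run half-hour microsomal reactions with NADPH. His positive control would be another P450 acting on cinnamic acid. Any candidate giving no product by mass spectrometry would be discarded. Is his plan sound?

Either microsomes or whole cells can miss herbicide oxidation by cereal P450s expressed in yeast.

1. Does that apply to lavender? It is a risk with his enzymes and substrate, so microsomal blanks alone cannot justify discarding candidates.
2. Do his controls settle it? They do not. Validation requires product from the fragrance alcohol itself, whatever the expression or cinnamic acid results.
3. What should he change? He should add a known oxidizer of that alcohol, if available. Without that validation, he should feed the alcohol to cultures of negative candidates for 24 hours beside an empty-vector control, and keep any that give product above background.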